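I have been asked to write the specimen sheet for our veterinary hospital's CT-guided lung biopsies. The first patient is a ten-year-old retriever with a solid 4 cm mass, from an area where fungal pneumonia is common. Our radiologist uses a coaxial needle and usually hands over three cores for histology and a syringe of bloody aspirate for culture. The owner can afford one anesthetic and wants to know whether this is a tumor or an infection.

That syringe may hold tumor cells, and nobody is going to look at them. Cores can land in inflamed tissue beside a carcinoma, while suction gathers loose cells they missed. Aspirate is the weaker specimen alone, but it fails in different patients.

So I will ask for the cores first, in 10% formalin. If the dog is stable, the radiologist removes the gun, checks the tip against the initial images, and aspirates through the introducer with a 10 mL syringe just before withdrawal. That needs no second needle. Sterile, unfixed portions go for fungal and bacterial culture, and the rest goes into formalin for a paraffin cell block, however good the cores look. I must ask both laboratories for their minimum volumes.

Malignancy in either specimen counts, and a suspicious mass still needs pursuing even if a fungus grows.

In people this may roughly halve missed cancers, though the evidence is thin and may not transfer to dogs. I will log both readings and see what fraction of our confirmed cancers only the block finds.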